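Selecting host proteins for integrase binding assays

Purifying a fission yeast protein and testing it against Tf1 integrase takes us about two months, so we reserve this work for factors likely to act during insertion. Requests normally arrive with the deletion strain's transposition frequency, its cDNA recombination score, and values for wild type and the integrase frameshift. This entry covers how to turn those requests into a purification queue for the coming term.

1. Hold any request justified only by recombination matching the frameshift. Integrase supports recombination even when catalytically dead, and the frameshift eliminates that support. A deletion affecting insertion alone should retain around two-thirds of wild-type recombination. One near the frameshift, at roughly 45%, is a third below that and could send us after the wrong protein.

2. Obtain several active-site mutants in the same reporter. Verify that integration is abolished and integrase abundance is preserved, because only then do they mimic a pure insertion defect.

3. Retest the nominated deletions beside these mutants, wild type and the frameshift. Score recombinants per viable cell from liquid cultures, as patches may miss even a fourfold loss.

4. Calculate B, the active-site mutants' average as a fraction of wild type. Use this measured value, since the customary figure depends on a few Tf1 alleles.

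5. Enter each deletion's relative recombination, R, and R/B on the request. Avoid ranking by small differences, because recombination may not scale with nuclear cDNA.

6. Admit strains whose R exceeds a threshold just under B, chosen from allele and replicate spread. For example, use 0.60 for a B of 0.67. Refer the others for work on expression, reverse transcription, import or recombination, noting that an additional insertion defect remains possible.

7. Immunoblot every candidate for Gag and integrase. Remove those with half the normal amount or less, since low protein could explain poor transposition even with passing recombination.

8. Run a DNA blot for mature cDNA. This catches synthesis defects, although it cannot show arrival in the nucleus.

9. Test the frameshift element in each finalist. Recombination should fall to the wild-type host's frameshift level if integrase protein accounts for the surplus.

10. Queue the remaining factors, starting with the strongest transposition defects. They plausibly act late, but direct involvement still has to be demonstrated.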